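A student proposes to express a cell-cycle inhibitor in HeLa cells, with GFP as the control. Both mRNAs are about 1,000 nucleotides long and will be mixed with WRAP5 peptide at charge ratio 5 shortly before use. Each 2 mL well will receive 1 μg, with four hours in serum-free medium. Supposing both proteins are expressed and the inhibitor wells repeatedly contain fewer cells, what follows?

A preparation used at just one age may show properties peculiar to that age, because its components go on changing. Chilled cattle blood, for instance, yields healthier neutrophils at once than after a working day.

With WRAP5, it is the fresh mixture that can injure cells, probably through free peptide. On limited evidence, particles refrigerated for 30–90 days are gentler and still express well. That advantage matters only at a dose that damages membranes, such as 2 μg per well.

This plan uses 1 μg per 2 mL, which is nontoxic even when fresh, so storage has no injury to remove. The student should mix on the day as intended and compare counts with the GFP wells. A reproducible deficit supports an effect of the inhibitor on cell number.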